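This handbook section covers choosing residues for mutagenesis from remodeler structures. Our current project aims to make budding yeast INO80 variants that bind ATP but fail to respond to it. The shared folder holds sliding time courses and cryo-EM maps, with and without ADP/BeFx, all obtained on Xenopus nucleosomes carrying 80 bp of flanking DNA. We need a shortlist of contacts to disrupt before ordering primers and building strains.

Ordinarily you would pick contacts that differ between the maps, but frog histones mask this enzyme's nucleotide response, so you would overlook relevant residues.

1. Remake the nucleosomes with yeast H2A, H2B and H3 to suit the enzyme. Retain Xenopus H4, which matters little.
2. Compare sliding on identical DNA at 10°C, expecting a gain of several tens of times. Flank-length dependence is no test, because both substrates show it.
3. Recollect both maps on the new substrate, where the analog closes the ATPase lobes.
4. Shortlist contacts from that pair, treating them as candidates until tested.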